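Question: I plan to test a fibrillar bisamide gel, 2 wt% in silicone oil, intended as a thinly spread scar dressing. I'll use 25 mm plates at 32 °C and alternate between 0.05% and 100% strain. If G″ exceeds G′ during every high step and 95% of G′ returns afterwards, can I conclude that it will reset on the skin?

Best answer: You would be using recovery from a modest deformation to predict recovery from a much larger one. Those may be different processes: moderate yielding probably leaves much of a network ready to reconnect, whereas badly broken strands cannot easily regrow. Spreading takes your fibres far beyond 100%, so that 95% could lead you to approve a dressing that slides off.

You could claim healing after 100% strain, and nothing more. G″ above G′ shows flow without showing that the network is destroyed. A gel of this kind can recover almost completely from about forty times its crossover strain, yet regain very little after 700%, though how commonly this happens is unknown. Run fresh samples at 100% and 700%, both with 10 minutes of breaking and 50 of recovery. Check for slip or ejected material, and base the dressing claim mainly on the 700% result.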